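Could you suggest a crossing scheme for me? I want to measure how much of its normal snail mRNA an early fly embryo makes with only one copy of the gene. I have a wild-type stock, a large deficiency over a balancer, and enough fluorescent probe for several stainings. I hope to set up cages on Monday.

Most people would cross whichever way is convenient, but deficiency mothers give a snail ratio about 0.25 higher than deficiency fathers, enough to make partial compensation look complete. Set up both directions, mating the deficiency males to your control strain's females. Stain stage-matched embryos alongside two-copy controls, and divide mean one-copy signal by mean two-copy signal for each cross. If the ratios agree closely enough for your purpose, use either. If they separate, report both and work provisionally from the paternal one, checking it with a precise deletion if your conclusion needs that value.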